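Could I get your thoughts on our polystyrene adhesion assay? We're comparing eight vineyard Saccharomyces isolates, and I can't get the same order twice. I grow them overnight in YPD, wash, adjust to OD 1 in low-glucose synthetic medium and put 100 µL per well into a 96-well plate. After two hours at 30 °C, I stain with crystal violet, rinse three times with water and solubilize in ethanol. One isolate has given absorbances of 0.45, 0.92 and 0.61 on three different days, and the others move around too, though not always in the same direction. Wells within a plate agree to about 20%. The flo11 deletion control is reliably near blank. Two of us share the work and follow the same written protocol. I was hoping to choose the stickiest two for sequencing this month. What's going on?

My best bet is that rinsing differs between days and between the two of you. Rinse force decides how many cells stay, and because isolates differ in how easily they peel off, it can change their order. The flo11 control can't reveal this because it comes off regardless. First, sort your existing results by operator, then consider these causes in order:

1. Rinsing varies. Use a multichannel to add 200 µL slowly against the wall, and agree on exactly how to empty the wells. Rinse away loose cells before staining, too.
2. The overnights are in different states. FLO11 responds to glucose depletion, which isolates reach at different times. Inoculate at OD 0.05 and fix the volume, shaking and duration, say 24 hours.
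3. Starting colonies differ. FLO11 can switch epigenetically between on and off, so start from a patch of the frozen stock instead of a single colony.
4. Clumping distorts the OD and loading. Read the OD in 10 to 20 mM EDTA to disperse calcium-dependent flocs, and remix the cells just before dispensing.

The quickest test is for one person to load four identical plates from one set of cultures, then each of you rinses two. Include two independent overnights per isolate. Differences between people or duplicate plates point to handling, while differences between overnights point to the cultures or loading. Read OD600 before rinsing to check the loading, and fill the edge wells with water to limit evaporation.

Once that's tightened, have one person run all eight on four days, with six wells each in shuffled positions. Subtract the blank, divide by the plate's mean across isolates, and compare those daily values. With 20% scatter, similar isolates will still swap places, so look for a consistently high group.

That should fit into two weeks. If three or four remain tied, try a harsher rinse to separate them, or sequence any two of that group, since either choice would be defensible.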